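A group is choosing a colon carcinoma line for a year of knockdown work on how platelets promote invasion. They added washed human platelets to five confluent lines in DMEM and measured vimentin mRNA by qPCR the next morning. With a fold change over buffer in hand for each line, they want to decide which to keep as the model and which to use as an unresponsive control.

Ranking by fold change is customary, but assumes that platelets arrive unspent. Induction depends on both cell responsiveness and the stimulus delivered. DMEM's 1.8 mM calcium probably activates platelets prematurely, shrinking that stimulus, so responsive cells can score low.

EGTA binds calcium one to one, which implies adding about 2 mM immediately before the platelets. Excess also suppresses induction, which can nearly vanish above 3 mM. Since evidence is thin, titrate from 0 to 3.5 mM in each line. Take the dose that maximizes induction without altering baseline, attachment or the TGF-β response, and then choose your lines.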